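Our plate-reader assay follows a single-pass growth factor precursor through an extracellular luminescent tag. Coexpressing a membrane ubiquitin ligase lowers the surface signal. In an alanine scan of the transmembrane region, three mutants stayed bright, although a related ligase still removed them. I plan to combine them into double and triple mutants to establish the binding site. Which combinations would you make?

I would first make one construct in which every hydrophobic-segment residue is valine. Your alanines may disturb a helix whose native side chains the ligase never needed. Combining them could simply compound that disturbance, and the related ligase may just tolerate it better.

Hold the length constant, and leave the boundary anchors, juxtamembrane regions and cytoplasmic lysines alone. Check that baseline surface signal resembles wild type, because failed assembly or delivery makes the experiment uninterpretable. Then measure background-corrected signal with and without ligase, putting wild type and a resistant tail truncation on the same plate.

If the valine version is removed normally, the side chains you replaced are unnecessary and the alanines probably interfere. Cover any native valines with a polyleucine version.

If it stays bright yet responds to the related ligase, you have good support for a sequence requirement. Put your three native residues back, singly and together, and look for even modest recovery.

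Either way, scan several residues beyond both membrane boundaries. None of these readings demonstrates binding, so avoid calling the result a binding site.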